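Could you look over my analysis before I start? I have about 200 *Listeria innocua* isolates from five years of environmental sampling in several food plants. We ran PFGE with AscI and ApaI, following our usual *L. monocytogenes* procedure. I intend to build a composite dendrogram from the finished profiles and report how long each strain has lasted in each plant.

A quick composite could show brief persistence and high diversity in plants that actually harbour one strain for years. Some *L. innocua* clones never give a usable ApaI profile, and an analysis needing both enzymes loses them entirely. I can't predict your share, because the evidence comes from few plants. Here is what I would do.

1. Build the tree from AscI alone, admitting every acceptable pattern (Dice, UPGMA, 1.5% tolerance).
2. Rerun ApaI failures once with new plugs and a known ApaI-digestible control. Your XbaI size standard cannot serve that purpose.
3. Where failure repeats despite a good control and a good AscI digest of that plug, make "ApaI non-typeable" part of the pulsotype. Confirm that your software retains those isolates.
4. Sequence representatives across plants and years, as failing alike doesn't make them identical.
5. Score recurrence within each plant against a preset span, say six months, noting single-enzyme calls and possible reintroduction.

Finally, see whether failures track AscI types or runs, and account for any type that persists by AscI but is missing from your report.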